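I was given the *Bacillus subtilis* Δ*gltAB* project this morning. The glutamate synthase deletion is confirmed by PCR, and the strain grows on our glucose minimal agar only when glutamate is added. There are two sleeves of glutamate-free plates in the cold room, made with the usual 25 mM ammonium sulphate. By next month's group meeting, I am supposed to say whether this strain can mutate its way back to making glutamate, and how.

Those plates alone could give me a false no. Their ammonium level suits the pathway we removed. A stand-in such as aspartase, working backwards, needs much more, so a useful mutant might never become a colony.

I will therefore pour glucose agar with 134 mM ammonium sulphate and 74 mM urea, and run it beside the existing plates and each addition alone. Each plate gets about 10⁷ washed cells and at least eight days at 37°C. If all stay bare, I will push ammonium towards the wild type's limit before blaming rare mutations, and report the concentrations I tried.

I will keep early and late colonies on LB with glucose, then sequence them, checking *ansR* and read depth. Next I will rebuild the mutations singly and together and measure growth across 0–300 mM ammonium beside the wild type. Even if a finished strain grows on the old plates, that will not show they could have selected it. Repeating the successful selection without aspartase will test whether that route is responsible.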